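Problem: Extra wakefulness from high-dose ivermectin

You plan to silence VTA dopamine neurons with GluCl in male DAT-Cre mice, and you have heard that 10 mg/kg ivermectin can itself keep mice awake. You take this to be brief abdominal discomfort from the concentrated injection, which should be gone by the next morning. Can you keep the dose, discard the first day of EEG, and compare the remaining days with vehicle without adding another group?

Lower the dose to 5 mg/kg i.p. and include β-only controls for the whole recording. Ivermectin at 10 mg/kg does increase waking and reduce NREM and REM sleep, and it needs no functional GluCl to do so. That does not show that discomfort is responsible or that the disturbance ends overnight. Any drug effect remaining in the days you keep would still be counted as silencing.

Screen the lower dose in mice given just the β virus, beginning EEG/EMG 24 hours ahead. Expect no detectable sleep change across 48 hours. Mice with both subunits, dosed at lights-on, spend less of the dark phase awake on days two through four, so follow both groups for four days after vehicle and again after ivermectin. Keep injection volume and time of day constant.

Take the control group's drug-minus-vehicle difference away from the two-subunit group's, and test the interaction of group with treatment. Return to a simple vehicle comparison once control confidence intervals exclude an effect the size of yours at that dose, in that assay and over those days.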